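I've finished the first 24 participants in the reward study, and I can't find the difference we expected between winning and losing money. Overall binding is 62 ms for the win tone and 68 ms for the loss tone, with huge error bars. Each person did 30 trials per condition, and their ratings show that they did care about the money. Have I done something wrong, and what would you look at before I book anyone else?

Probably not. You have binding of an ordinary size in both conditions, and valence effects are small and inconsistent enough that 24 people could easily miss one. That sample gives 80% power only for a standardised paired effect of about 0.6, so I wouldn't interpret the 6 ms reversal.

First calculate each person's win minus loss difference and its 95% confidence interval. Your error bars may mostly reflect differences between people, which pairing removes. If the interval includes the effect you expected, the study is inconclusive. If it excludes it, you have an informative null.

Next, separate action and tone shifts, since the total can hide a change in one, and plot trial errors for clock wrapping mistakes or reports of the wrong event. Check that tones were counterbalanced and that people knew which meant what, because caring about money doesn't guarantee that. Also compare outcome predictability with the study you're following, as it can alter valence effects.

If that's all sound, use the SD of your differences to plan for the smallest effect worth finding. With an SD of 50 ms, detecting 20 ms takes about 52 people, and 15 ms takes about 90. Going to 60 trials helps if trial noise dominates. Fix the final sample before booking, and report this interim look. If the number is unaffordable, write up the estimate and interval.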